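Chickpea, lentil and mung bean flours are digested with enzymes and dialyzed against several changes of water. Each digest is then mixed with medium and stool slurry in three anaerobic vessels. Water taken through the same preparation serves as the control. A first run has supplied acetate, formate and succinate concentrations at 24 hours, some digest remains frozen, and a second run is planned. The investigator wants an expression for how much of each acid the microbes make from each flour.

The flour vessels receive something the controls never do, which is any acid remaining in the flour digest. Acids native to a food or released by digestion can persist through extensive dialysis, so the derivation must allow unequal starting values.

For one acid in one vessel, let P be the amount produced per unit volume by time t, and U the amount consumed. Then:

C(t) = C(0) + P − U.

Write N for P − U, and subtract the control's equation from the flour's:

C_flour(t) − C_control(t) = [C_flour(0) − C_control(0)] + [N_flour − N_control].

The left side is the endpoint excess, but only the second bracket describes microbial activity. A large first bracket can make the excess positive even while the acid is disappearing. Rearranging isolates the wanted quantity:

Flour effect = [C_flour(t) − C_flour(0)] − [C_control(t) − C_control(0)].

The procedure follows from these terms.

1. Obtain C(0) by sampling every vessel as soon as it is inoculated, centrifuging promptly and freezing the supernatant. A lentil value cannot stand in for chickpea.
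2. Compare flour and control starting values for each acid. Endpoints alone suffice only if that gap is negligible beside the effect sought.
3. Calculate each vessel's change and subtract the mean control change. Report starting values and replicate uncertainty. Averaging cannot remove an offset that all replicates share.
4. Sample along the way, perhaps at 5, 10 and 16 hours, since formate and succinate can rise and fall. N never separates P from U.
5. Assay uninoculated digest and check that C(0) = f × D + B, where D is its concentration, f its volume fraction and B the contribution of medium and inoculum.

That last equation also estimates the first run's baselines from frozen digest or, less reliably, a fresh preparation. Without an estimate, report endpoints only, explain that they may include carryover, and leave production unranked. Evidence on carryover is limited and supplies no general correction factor, so it must be measured for these flours.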